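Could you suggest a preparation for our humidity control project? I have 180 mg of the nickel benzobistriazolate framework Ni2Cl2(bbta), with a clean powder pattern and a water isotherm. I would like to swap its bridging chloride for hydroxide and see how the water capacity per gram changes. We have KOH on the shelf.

Capacity per gram falls with any nonporous byproduct, even when exchange is complete. In the cobalt analogue, KOH can deposit Co(OH)2, whereas ammonia supplies hydroxide gently.

Try 20 mg first. Give it three 24-hour soaks at room temperature, each in 20 mL of fresh 1 M aqueous ammonia, then wash with water until neutral.

Results for cobalt differ between labs and may not transfer, since ammonia can extract nickel as ammine complexes. Before scaling up, check the liquid for nickel and the solid for residual chlorine, Ni(OH)2 reflections and correct CHN composition.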